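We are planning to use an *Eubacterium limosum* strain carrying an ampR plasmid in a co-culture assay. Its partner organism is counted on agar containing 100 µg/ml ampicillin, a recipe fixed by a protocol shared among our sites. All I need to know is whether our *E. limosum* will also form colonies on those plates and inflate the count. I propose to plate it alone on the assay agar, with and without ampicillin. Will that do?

Yes, that comparison answers your question. More would be needed if you were judging ampR as a selection marker, since in this species it can fail on ampicillin agar and still work within a narrow range of carbenicillin doses. Your counts, however, will always come from one fixed recipe, and growth on another drug has no bearing on them.

Grow the strain as you would for the co-culture and confirm that it still carries its plasmid. Spread replicate dilutions on the two kinds of agar, including the heaviest load of *E. limosum* that a real sample could deliver. Use the assay's own atmosphere, temperature and incubation time. Plate the partner as well, to show that the batch supports the organism you mean to count. If *E. limosum* fails even without ampicillin, check the inoculum's viability under its usual growth conditions.

If a viable inoculum leaves the ampicillin plates blank, conclude that it does not form colonies under the assay conditions. If colonies appear, you will need to distinguish them when counting. Run the test as you proposed it.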